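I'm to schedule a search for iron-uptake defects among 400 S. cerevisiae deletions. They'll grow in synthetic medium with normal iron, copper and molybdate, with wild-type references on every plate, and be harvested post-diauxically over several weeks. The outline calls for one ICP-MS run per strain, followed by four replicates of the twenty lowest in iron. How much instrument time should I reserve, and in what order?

Drift over those weeks is the obvious hazard, but the references on each plate will let me correct for it.

Before counting samples, I notice that everything downstream passes through one filter, and that filter is a level the cell works to keep constant. If necessary elements are buffered, ranking on one of them may mostly rank noise. My twenty lowest could omit the real uptake mutants, and no later replication would bring them back.

As it happens, FET3 and FTR1 deletions can look normal for iron, and for copper, cobalt, manganese and zinc, while carrying 20–100% more molybdenum. I couldn't have reasoned my way to that, since the mechanism is unknown. It also rests on little evidence, and other labs do find low iron or copper when uptake is impaired, so I need all three signals.

The first booking will be a pilot of twenty samples: four each of wild type, iron-limited wild type, fet3Δ, ftr1Δ and ctr1Δ. It should show whether Mo is quantifiable and rises with our medium and washes. Next I'll reserve 1,600 samples plus controls, giving four cultures per strain, because a single pass may lose half the hits. After normalising for biomass and plate, I'll keep strains with Mo above a robust Z of about 3.5, or Fe or Cu below −3.5.

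High-Mo strains will go first to iron and copper rescue tests. I'll leave time for glycerol plates too, since mitochondrial dysfunction is the chief rival explanation, particularly where K and Mn are low.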